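When can a drug's effect be credited to the process on its label? Bafilomycin is used to stop digestion in lysosomes, so that proteins sent there become visible. Yet prolonged treatment can strand a protein in the Golgi, probably because the pump it inhibits works there too, and delivery to lysosomes is underestimated.

Plant biologists remove hydrogen peroxide from buds with repeated doses of iodide. For unknown reasons, the petals' superoxide signal then rises, so altered cell shape could reflect either oxidant. The cases share a pattern: one treatment changes two things that bear on the readout.

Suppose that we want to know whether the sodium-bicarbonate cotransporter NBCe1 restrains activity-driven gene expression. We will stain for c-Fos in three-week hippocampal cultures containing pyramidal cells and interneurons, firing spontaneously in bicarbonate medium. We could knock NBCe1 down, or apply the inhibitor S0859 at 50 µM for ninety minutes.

Like protein location or cell shape, c-Fos answers to several processes, and the second one here is synaptic inhibition. S0859 at this concentration can eliminate postsynaptic GABA-A responses within minutes, leaving glutamatergic currents intact. The disinhibited network should make more c-Fos, which would be mistaken for loss of restraint by NBCe1. Choose knockdown.

1. Compare knockdown with a non-targeting control, and confirm slower pH recovery and preserved GABA-A conductance.
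2. If you also use S0859, test responses to focal 30 µM isoguvacine in tetrodotoxin, matching your exposure.
3. If conductance falls, match the block with gabazine and stain again. Similar staining means that receptor inhibition could explain the result.
4. Credit NBCe1 only if a manipulation that spares GABA-A conductance reproduces the effect.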